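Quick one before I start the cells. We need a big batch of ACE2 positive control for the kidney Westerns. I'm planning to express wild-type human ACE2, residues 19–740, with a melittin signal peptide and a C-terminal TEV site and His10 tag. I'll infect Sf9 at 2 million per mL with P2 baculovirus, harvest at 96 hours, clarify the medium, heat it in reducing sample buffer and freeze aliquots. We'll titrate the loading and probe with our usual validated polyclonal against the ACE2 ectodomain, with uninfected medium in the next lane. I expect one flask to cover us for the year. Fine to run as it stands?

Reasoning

The construct stops before the transmembrane segment, so with the melittin signal it should be secreted into the medium you are collecting. ACE2 is also an active carboxypeptidase, which makes me wonder about trimming of an exposed C-terminal tag. That could matter for nickel capture or anti-His detection, but you are doing neither, and an ectodomain polyclonal should recognise the protein with or without its tail.

By 96 hours some cells will have lysed, releasing the baculovirus cathepsin if your backbone retains it. Reducing SDS buffer can favour that protease while unfolding its substrates, so a sample left sitting warm in buffer could degrade. Your heating step should inactivate it, however, and the aliquots then go into the freezer. A polyclonal also tolerates modest clipping, and you only need a recognisable band, so I consider this a small risk.

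The medium itself could distort the lane if it contains serum, but titrating the load should address that, and the uninfected medium will reveal background from its ingredients. That lane lacks viral proteins, though a validated antibody giving a strong band at the expected size leaves little ambiguity. Expect roughly 90 to 100 kDa, somewhat below kidney ACE2, because your protein lacks the membrane anchor and tail and carries smaller insect glycans.

As for supply, a Western needs only nanograms per lane. Even a modest yield of one milligram per litre would give ten nanograms in ten microlitres, so a 50 mL culture would cover thousands of lanes.

Yes, I would run it as it stands, heating promptly once the sample buffer is added. One flask is very likely to last you the year.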